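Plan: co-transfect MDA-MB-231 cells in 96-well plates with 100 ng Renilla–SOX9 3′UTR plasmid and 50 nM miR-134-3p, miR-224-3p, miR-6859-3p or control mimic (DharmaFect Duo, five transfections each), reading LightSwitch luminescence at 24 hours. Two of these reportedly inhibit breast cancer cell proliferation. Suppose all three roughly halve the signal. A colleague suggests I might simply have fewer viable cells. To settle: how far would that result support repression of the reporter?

A consistent halving would be good evidence that the mimics repress the reporter. Reduced proliferation is unlikely to account for it.

With Renilla alone there is no internal correction for cell number, so my colleague's suggestion needs a rough calculation. MDA-MB-231 cells double in roughly 30 hours. Even complete arrest from the moment of transfection would leave about 55–60% of the control cell number at 24 hours. In practice, a mimic needs hours to enter cells and load into Argonaute, and its target proteins must then decay, so partial growth inhibition should cost perhaps 10–20% by the time I read the plate.

To halve the signal through cell loss, all three mimics would have to kill a large share of cells within a day, which is a much stronger effect than slowing growth and should be obvious under the microscope. Toxicity from the lipid, plasmid and RNA load is shared by the control wells.

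I would report roughly twofold repression of the SOX9 3′UTR reporter. Assigning it to particular binding sites would be the job of seed-site mutants.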